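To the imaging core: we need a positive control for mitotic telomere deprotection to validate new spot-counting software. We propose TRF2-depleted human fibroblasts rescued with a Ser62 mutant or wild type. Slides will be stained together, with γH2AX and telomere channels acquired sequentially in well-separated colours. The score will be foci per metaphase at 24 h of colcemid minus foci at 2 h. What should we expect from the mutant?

Bleed-through should be no trouble with separate colours acquired in sequence. The score, however, treats an early reading as background in a line that may respond unusually fast. Whenever a response has begun before its baseline is taken, subtraction throws away real signal.

Your 2 h baseline relies on mitotic deprotection taking about four hours. Some Ser62 mutants already show foci by then despite protecting interphase telomeres, probably because the lag is shorter. Expect a score that may understate mitotic damage by as much as the whole 2 h excess, which could make sound software look insensitive.

Please also send untreated cells from both rescues, the parent and the knockdown alone, in three replicates. We'll count 45 interphase nuclei from each, and verify that knockdown raises foci and wild type suppresses them. If the mutant matches wild type in nuclei but exceeds it at 2 h, treat that excess as accelerated mitotic deprotection, and your score as later accumulation only.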